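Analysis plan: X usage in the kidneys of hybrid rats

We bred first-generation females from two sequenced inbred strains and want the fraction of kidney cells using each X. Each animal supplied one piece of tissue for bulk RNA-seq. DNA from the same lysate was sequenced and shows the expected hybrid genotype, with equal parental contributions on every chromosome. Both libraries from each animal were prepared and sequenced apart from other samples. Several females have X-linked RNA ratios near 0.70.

We will read the X-linked ratio as an approximate cell fraction in the usual way. That reading becomes doubtful when variants come solely from RNA of uncertain origin, where pooling, contamination or chimerism might unbalance autosomes and X together. Here, DNA from the very same lysate shows the expected balanced genotype, and the libraries were handled separately. There is no mixture to explain the ratios, so the standard phased analysis applies.

1. We will take informative SNPs from the parental genomes and align to a reference masked at those positions to reduce mapping bias.
2. We will leave out pseudoautosomal and escape genes, whose expression from both copies pulls ratios toward one half.
3. At each gene's best-covered SNP, we will calculate maternal reads divided by total reads. Coverage filters will use total depth, so strongly skewed sites remain.
4. We will report each animal's median across genes, with an interval obtained by resampling genes.

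A median of 0.70 will mean that about 70% of the sampled cells keep the maternal X active.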